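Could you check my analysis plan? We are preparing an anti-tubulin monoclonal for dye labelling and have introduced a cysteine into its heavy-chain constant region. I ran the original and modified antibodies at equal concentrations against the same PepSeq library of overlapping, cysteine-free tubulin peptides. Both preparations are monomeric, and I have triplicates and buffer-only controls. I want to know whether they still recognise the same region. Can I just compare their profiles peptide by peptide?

Yes, compare them directly. Extra care is needed when the peptides themselves change, because an introduced lone cysteine tends to lower enrichment even outside the epitope, and other flanking changes can move it either way. Your cysteine is in the antibody, and each peptide is being compared with itself, so no peptide correction is needed.

Calculate Z scores as usual, average the triplicates, and plot one antibody against the other. Judge differences against replicate scatter. If the same overlapping peptides are enriched in both, the antibodies recognise the same linear region.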